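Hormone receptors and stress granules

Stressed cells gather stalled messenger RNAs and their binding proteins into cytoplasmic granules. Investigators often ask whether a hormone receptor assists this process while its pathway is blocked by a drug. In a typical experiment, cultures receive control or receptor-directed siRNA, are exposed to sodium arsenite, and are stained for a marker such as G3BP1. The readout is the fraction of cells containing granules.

The arsenite dose largely determines whether this experiment can succeed. The conventional 500 µM suits essential nucleators but conceals supporting factors. For the androgen receptor (AR), the effect of knockdown is lost beyond roughly 100 µM. Enzalutamide, however, sensitizes AR-positive cells to about 20 µM, which induces no granules by itself, and this combined mild stress is the proper test condition.

To calibrate it, pretreat control-siRNA cultures for 24 hours with vehicle or 10 µM enzalutamide. Apply 0, 10, 20, 50 and 100 µM arsenite for 60 minutes, and select the lowest concentration that produces clear granules with the drug while both single treatments remain at background.

Next, compare knockdown and control under that combination, fixing at 30, 60 and 75 minutes. Knockdown cultures should trail at the first two times and draw level near the third. This pattern indicates delayed assembly and does not show that AR is essential. Because the numbers derive from one line and one siRNA, adjust them locally and verify with an independent siRNA.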